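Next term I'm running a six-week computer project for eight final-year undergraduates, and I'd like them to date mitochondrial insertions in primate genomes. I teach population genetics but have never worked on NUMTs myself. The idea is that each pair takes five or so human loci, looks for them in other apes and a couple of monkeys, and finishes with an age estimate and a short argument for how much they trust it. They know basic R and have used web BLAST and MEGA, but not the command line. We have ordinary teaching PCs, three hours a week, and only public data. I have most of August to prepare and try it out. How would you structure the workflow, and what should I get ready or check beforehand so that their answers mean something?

I'd have them date each insertion by its presence or absence across species, with sequence trees as a cross-check. That works with a browser, MEGA and R, and avoids the main trap of applying one clock to sequences that have evolved at both mitochondrial and nuclear rates.

The six weeks could run like this:

- In week 1, everyone works through one locus that you have solved.
- In weeks 2 and 3, pairs locate their loci with 1 kb flanks in chimpanzee, gorilla, orangutan, gibbon, macaque and marmoset, using UCSC alignments and BLAT. They score each as present, empty site or unresolved.
- In week 4, they align the copies with primate mitogenomes and build bootstrapped maximum likelihood trees in MEGA.
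- In week 5, they convert branches into age intervals and plot these against mitochondrial identity in R.
- In week 6, they check another pair's locus and defend their estimates.

In August, take about 30 candidates from a published human catalogue, confirm their coordinates on hg38, and solve them yourself to keep 20 plus spares. Choose insertions of roughly 500 to 2,000 bp with unique flanks, avoiding segmental duplications and the control region. Check that each locus's copies have similar identity to the same mitogenome. One several points above the rest may have been overwritten by mitochondrial reads during assembly, making it look too young, so check it in an independent assembly of that species or use a spare. Give each pair a range of ages and one awkward case.

Fix the assembly versions, favouring recent long-read ones, and supply one table of divergence times from TimeTree. An insertion shared by African apes but absent from orangutan, for example, dates to roughly 9 to 16 million years ago. Presence in every species gives only a minimum age.

Above all, insist that absence means the two flanks join at an empty site, because a missing hit could be an assembly gap or deletion. Warn them that incomplete lineage sorting can produce real conflicts among human, chimpanzee and gorilla.

Finally, time one locus on a teaching PC and allow students triple that. Save all sequences and alignments in case the servers are slow, and mark the argument above the date.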